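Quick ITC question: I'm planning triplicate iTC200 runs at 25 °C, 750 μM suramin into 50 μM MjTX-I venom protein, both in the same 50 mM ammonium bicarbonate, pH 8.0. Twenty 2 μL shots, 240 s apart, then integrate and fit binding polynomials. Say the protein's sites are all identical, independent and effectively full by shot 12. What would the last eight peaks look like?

I'll start with the amounts. The roughly 200 μL cell holds 10 nmol of protein, and each shot delivers 1.5 nmol of suramin. Shot 12 therefore brings me to about two suramins per protein, and shot 20 to a little over three. If the sites are full by shot 12, later shots produce essentially only dilution, mixing and injection heat.

Could diluting such a highly charged ligand give a changing background that resembles another binding event? That would require the heat per shot to depend strongly on the suramin already in the cell. Free suramin rises by only roughly 50 μM over those eight shots, against 750 μM in the syringe, so each shot experiences nearly the same dilution. The buffer also provides most of the ionic strength. Even with some self-association, I would expect an offset with slight drift, not a second transition.

I also wonder about ammonium bicarbonate losing gas and shifting pH. A mismatch could enlarge the background, but fresh, shared buffer kept capped and not extensively degassed should keep it small and smooth.

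I therefore expect eight small, nearly equal peaks, each returning to baseline well within 240 seconds and forming a flat plateau in the integrated heats. They need not be zero, and their sign need not match the binding peaks. They should resemble suramin injected into buffer, which I would run and subtract before fitting. The binding polynomial should then reduce to the identical, independent sites model.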